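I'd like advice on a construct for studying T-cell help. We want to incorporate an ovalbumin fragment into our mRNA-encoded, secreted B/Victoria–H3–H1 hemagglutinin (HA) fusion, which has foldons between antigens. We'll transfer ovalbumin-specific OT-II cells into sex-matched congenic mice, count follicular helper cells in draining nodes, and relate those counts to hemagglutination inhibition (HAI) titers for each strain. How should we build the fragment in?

Rejection of the transferred cells is the familiar concern, and your matched congenic recipients largely deal with it.

Less obviously, you are attaching a tracer to the very molecule whose performance you want to measure. An attachment can alter its carrier, particularly when it covers an end involved in folding or processing. The experiment then reports partly on the effect of the label.

Your tracer is the ovalbumin fragment, and the vulnerable end is the front of B HA. An antigen placed there can lower B titers in mice, and sometimes H3 titers, while H1 is spared. Flanking foldons and long linkers don't prevent this. Loss of a free N-terminus may be why, though nobody has established that, and I can only suspect that your fragment would behave similarly. If it did, you might conclude that T-cell help favors H1 when the imbalance came from your construct.

Leave B HA directly behind the signal peptide and put the fragment at the C-terminus, so that the chain reads B, H3, H1, ovalbumin. Connect it through a foldon flanked by glycine-rich linkers, with 37 residues as a reasonable default after the foldon. Make sure that transfected cells secrete the complete protein. Then, before any transfers, immunize with the tagged and untagged fusions side by side and compare HAI for all three strains, since losses can appear away from the junction you changed.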